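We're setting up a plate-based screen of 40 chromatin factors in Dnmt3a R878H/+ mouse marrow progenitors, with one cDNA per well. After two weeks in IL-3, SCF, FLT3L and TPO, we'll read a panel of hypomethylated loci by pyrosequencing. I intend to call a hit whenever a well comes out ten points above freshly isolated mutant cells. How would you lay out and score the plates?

Put several empty-vector wells on every plate and call hits against those. R878H/+ cells keep some DNMT3A activity and partly remethylate during culture, probably because the enzyme stays highly expressed, so inactive cDNAs could clear your threshold.

Score each factor as (well − C)/(W − C), where C is that plate's vector mean at harvest and W is fresh wild type. Choose replication assuming that culture alone closes half the original gap. That figure is a cautious guess from thin evidence, so check it with a two-week vector-only plate first.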